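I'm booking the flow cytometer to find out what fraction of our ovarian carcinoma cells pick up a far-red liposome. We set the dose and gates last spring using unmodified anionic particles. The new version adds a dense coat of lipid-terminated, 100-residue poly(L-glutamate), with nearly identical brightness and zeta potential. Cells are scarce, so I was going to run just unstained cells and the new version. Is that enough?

Add unmodified particles, or you could mistake shielded liposomes for unreceptive cells. Whatever the detector, dense end-attached poly(L-glutamate) can reduce association roughly tenfold, whereas layering it over poly(L-arginine) can increase it comparably. Only one ovarian line underlies those figures, and anchored hyaluronan can favour uptake in CD44-rich liver cancer cells, so each coating needs its own comparison. Run unmodified particles at last spring's dose and coated ones at onefold, threefold, tenfold and twentyfold. Before counting positives, subtract unstained mean fluorescence, adjust for brightness, and compare signal per dose where the response is linear.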